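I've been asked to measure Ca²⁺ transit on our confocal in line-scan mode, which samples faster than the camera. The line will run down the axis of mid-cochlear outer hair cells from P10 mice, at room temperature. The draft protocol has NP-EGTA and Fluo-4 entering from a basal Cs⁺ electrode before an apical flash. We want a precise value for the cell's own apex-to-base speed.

That basal electrode is what catches my eye. Whole-cell loading leaves apex-to-base spread in these cells about three times slower than in intact, AM-loaded ones. Faster scanning would only time the slowed signal more precisely.

I'll drop the electrode and incubate with both AM esters at 20 µM in DMEM with 250 µM sulfinpyrazone for 40 min at 37°C. After three L-15 rinses, I'll scan immediately, keep flashes weak enough to avoid plateaus, and read the speed from the ΔF/F₀ front in intact cells.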